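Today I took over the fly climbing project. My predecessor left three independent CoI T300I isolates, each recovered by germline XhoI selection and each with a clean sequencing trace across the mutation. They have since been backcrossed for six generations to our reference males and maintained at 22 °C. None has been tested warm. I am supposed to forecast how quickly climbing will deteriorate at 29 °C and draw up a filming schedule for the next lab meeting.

Isolates like these arise when the enzyme destroys cuttable mtDNA and a resistant mutant genome repopulates the germline. Everything else on that genome comes from the founding mother. My three isolates may therefore share one haplotype, and six rounds of reference fathers have done nothing to change it.

What I need to know is CoIII residue 109. Leucine is harmless until paired with T300I, when adults die within five days at 29 °C. With proline, they climb and survive much like controls. Most stocks have proline, as did the w1118 that was checked, so without sequence my best guess is no decline.

My first job is to read each isolate's full mitochondrial coding region and align it with the original mutant or its parent. A match with homoplasmic T300I and leucine justifies a short pilot with daily filming. Proline means I label that isolate as suppressed and repeat the selection from matching leucine females, searching our driver cultures too. I will bring the enzyme in paternally and retain the donor, equally backcrossed, as the control. The forecast comes after that check.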